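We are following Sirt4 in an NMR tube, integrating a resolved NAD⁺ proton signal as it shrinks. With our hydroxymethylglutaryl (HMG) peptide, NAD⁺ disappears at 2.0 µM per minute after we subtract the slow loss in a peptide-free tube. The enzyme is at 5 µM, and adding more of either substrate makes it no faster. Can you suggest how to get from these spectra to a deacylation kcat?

Your spectra give a turnover number of 0.4 per minute for NAD⁺ consumption, but deacylation is probably less than half as fast. Even though HMG peptide is a good substrate, it also makes Sirt4 hydrolyze NAD⁺ unproductively. NMR counts that loss too, and a peptide-free tube cannot reveal a reaction that needs peptide.

I would plan the work as follows.

1. Run a matching reaction at the probe temperature. At the start and end of the acquisition window, mix aliquots 1:1 with 0.5% trifluoroacetic acid.
2. Determine modified and unmodified peptide by LC-MS with standards.
3. Calculate f as peptide deacylated divided by background-corrected NAD⁺ consumed during that window.
4. Repeat at another time and peptide concentration. If f holds steady, report kcat = f × 0.4 per minute.
5. Include the acetyl version, which should give f near 1. If it does not, examine your calibration and peptide recovery.

Meanwhile, expect about two fifths of the turnover to be productive, giving roughly 0.16 per minute. Support for that fraction is slim, so publish the value you measure.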